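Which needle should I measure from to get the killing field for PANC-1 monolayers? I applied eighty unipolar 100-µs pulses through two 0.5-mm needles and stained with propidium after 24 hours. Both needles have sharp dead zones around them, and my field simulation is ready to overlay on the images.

**Best answer:** Use the anode, but rerun the experiment first. Your pulses can blanket a thin cathode in bubbles, unpredictably changing the field around both needles. By 24 hours, detachment and regrowth may also have shrunk the lesion, inflating the threshold.

Switch to a 1.2-mm cathode, update the simulation, and stain at 2–4 hours. Find the border beside the thin anode, perpendicular to the line between needles. The threshold is your voltage times the simulated field per volt there. Experience differs between labs, so look for remaining gas and compare several staining times.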